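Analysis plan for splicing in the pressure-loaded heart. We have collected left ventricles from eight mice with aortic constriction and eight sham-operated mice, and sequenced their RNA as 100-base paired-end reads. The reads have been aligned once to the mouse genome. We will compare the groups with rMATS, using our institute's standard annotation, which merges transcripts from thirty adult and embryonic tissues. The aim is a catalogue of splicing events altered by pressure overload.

A thirty-tissue annotation contains many isoforms these ventricles lack. Because rMATS derives events from it, we expect additional calls, some real and some with nonexistent paths, even at stringent P values.

We will therefore rerun the same alignments with isoforms supported in either group, pruning gently, and flag broad-only calls by coordinates, allowing swapped path labels. Both paths of every call must have split reads at each defining junction, with groups pooled. Supported calls stay, whichever run found them. As this filter is unvalidated, we will report each annotation's unsupported fraction across minimum read counts and test leading events by RT-PCR.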